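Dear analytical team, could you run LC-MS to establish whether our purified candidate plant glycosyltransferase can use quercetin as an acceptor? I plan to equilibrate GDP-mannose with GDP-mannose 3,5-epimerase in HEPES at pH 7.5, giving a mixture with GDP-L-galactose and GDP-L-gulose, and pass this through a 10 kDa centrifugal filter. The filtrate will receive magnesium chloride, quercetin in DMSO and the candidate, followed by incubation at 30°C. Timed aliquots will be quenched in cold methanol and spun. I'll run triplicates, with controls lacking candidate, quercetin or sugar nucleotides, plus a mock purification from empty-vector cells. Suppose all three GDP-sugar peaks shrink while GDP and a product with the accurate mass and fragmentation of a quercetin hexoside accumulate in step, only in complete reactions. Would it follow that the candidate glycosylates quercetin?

The claim concerns the acceptor, so the question is whether anything other than your candidate could produce a quercetin hexoside in this mixture. The centrifugal filter is one place to look. It should retain the epimerase, but a little enzyme could escape and keep the three GDP-sugars interconverting. All three peaks would then shrink even if only one were consumed. That would obscure which donor is used, but an epimerase cannot itself attach a sugar to quercetin.

The membrane may also release glycerol, and both glycerol and the quenching methanol carry hydroxyl groups that could accept a sugar. Neither would give a product with the mass and fragments of a quercetin hexoside. Magnesium can promote sugar nucleotide breakdown, and transferases sometimes hydrolyse their donors, so GDP alone would be weak evidence. However, you would also see the glycosylated product accumulating in step, with both dependent on quercetin and the candidate.

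Quercetin can oxidise at pH 7.5, bind metals, precipitate or stick to plastic, while DMSO can inhibit enzymes. These effects would mainly lower the yield, making a negative result harder to interpret. A hexoside contaminating the quercetin would appear without enzyme and would not grow over time. An adduct formed in the ion source would not explain a chromatographic product that requires incubation of the complete mixture. Finally, a host transferase carried through purification is reasonably addressed by the empty-vector preparation, provided it is inactive as you describe.

Yes, I am confident that this result would support the conclusion that your candidate glycosylates quercetin in vitro, and I would go ahead as planned. The remaining risk lies in extending the claim. The three possible sugars have identical masses, so these data would not establish which was transferred, which hydroxyl received it, or whether quercetin is the natural substrate in the plant. None of those points needs resolving to answer the question you have asked.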